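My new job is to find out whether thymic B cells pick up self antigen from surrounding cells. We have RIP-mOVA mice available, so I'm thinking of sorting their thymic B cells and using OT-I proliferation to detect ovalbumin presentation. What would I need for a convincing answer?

I need evidence that the B cells aren't making ovalbumin, since OT-I would respond either way. In this line, routine RT-qPCR detects Ova in several medullary antigen-presenting populations, beyond the expected mature epithelium. Whether that RNA yields protein is unresolved, and I can't assume B cells are exempt.

I'll test sorted B cells, dendritic cells and mature medullary epithelium for Ova, with no-reverse-transcriptase and nontransgenic controls and an epithelial purity marker. If B cells present while testing negative in a working assay, I'll conclude uptake. If they carry transcript, I'll exclude sense expression or change lines before claiming it.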